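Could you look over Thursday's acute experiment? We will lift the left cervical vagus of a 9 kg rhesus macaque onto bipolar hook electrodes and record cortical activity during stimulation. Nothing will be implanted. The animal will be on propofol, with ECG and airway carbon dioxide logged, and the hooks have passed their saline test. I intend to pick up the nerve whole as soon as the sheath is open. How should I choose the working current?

Establish what is on the hooks before choosing a current. The rhesus sympathetic trunk may cling to the vagus or share its epineurium, and hooks can excite both just as a cuff can.

Expose roughly 3 cm and follow the trunk throughout with magnification. If it seems absent, consider it possibly fused. Tease it away, delicately opening any common covering while sparing fascicles, and keep it off both hooks.

Let the animal breathe for itself. Starting at 0.2 mA, deliver biphasic pulses of 100 µs per phase at 30 Hz for 30 seconds, with 30 seconds or more of rest on each side. Slowing lags onset by about 15 seconds. Choose a current that repeatedly takes respiration below 80% of baseline, and accept a nearly unchanged pulse. If the pulse climbs, check for sympathetic tissue, reposition, and repeat.

That warning sign has only slight evidence behind it, and cuff thresholds may not transfer, so rely on your own titration. Sympathetic fibers inside the vagus may still be recruited.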